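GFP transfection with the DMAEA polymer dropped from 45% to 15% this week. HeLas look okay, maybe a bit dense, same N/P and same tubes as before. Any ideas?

My best bet is that the polymer has hydrolysed, if those same tubes hold an aqueous stock. DMAEA side chains cleave in water over hours to days at neutral pH, replacing positive charges with negative ones, so your real N/P falls even though you pipette the same amounts. Refrigeration only slows this.

In order of likelihood, I would check these:

1. The polymer stock has aged. Dissolve dry polymer just before use, ideally in cold, dilute acid at pH 3 to 4, and dilute into your usual buffer at the last moment. Allow 15 to 20 minutes for complexing, then add it straight to the cells.
2. The cells were too dense. Crowded HeLas divide less and get less DNA each, which could explain much of the drop. Aim for 60 to 70% confluence at transfection, usually about 50,000 cells per well seeded the day before in a 24-well plate.
3. The plasmid has deteriorated. This is less likely with a prep that worked recently, but check its concentration and use another aliquot if a gel shows smearing or mostly nicked DNA.

One plate should separate these. Compare old and fresh polymer at your usual density and this week's, in duplicate, and include PEI or a commercial lipid with the same plasmid. If only fresh polymer restores expression, discard the old stock. If both work on the sparser cells, it was density. If everything is poor, including the control reagent, try new plasmid, then test for mycoplasma and thaw an earlier passage.

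For a same-day clue, run complexes made with old and fresh polymer on an agarose gel at N/P 1, 2, 5 and 10. If the old stock needs more polymer to hold DNA in the well, it has lost charge.

Raising N/P is an unreliable rescue because the stock keeps changing. Keep the polymer desiccated at −20 °C in single-use portions, and let each warm before opening.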